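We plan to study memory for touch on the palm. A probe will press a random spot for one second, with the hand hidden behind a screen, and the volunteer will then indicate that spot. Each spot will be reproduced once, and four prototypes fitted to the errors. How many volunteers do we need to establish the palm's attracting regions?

Visual cues are the obvious worry, but the screen hides the probe.

The sample size matters less than the quantity being supplied to the model. An assumed value passes its error to the estimated ones, and replication only makes them more precisely wrong. Plant virologists who assume equal shares of two fluorescent reporters, when the shares are unequal, blame the scarcity of two-coloured cells on too few founding genomes.

Here the supplied value is four. Any further regions would displace the fitted points and go uncounted. For dots in images, prototype fits do miss structure, which is graded and lies towards edges and vertices. For skin this is only a suspicion, but relocating four points to the palm's margins would not test it.

Budget instead for serial reproduction, in which one person's answer becomes another's touch. Borrowing from vision, allow about 500 chains of 20 steps, or 10,000 trials: 100 volunteers giving 100 each, never revisiting a chain. Confirm that the density stabilises and that neighbouring errors point the same way. Count peaks that persist across half-samples and smoothing widths, and report contact time and smoothing alongside.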